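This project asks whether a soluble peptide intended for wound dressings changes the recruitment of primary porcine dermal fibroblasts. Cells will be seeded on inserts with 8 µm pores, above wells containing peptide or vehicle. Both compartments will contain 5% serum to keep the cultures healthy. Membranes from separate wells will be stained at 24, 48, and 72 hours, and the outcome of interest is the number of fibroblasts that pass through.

We will count the lower well at every harvest, because fibroblasts may detach after crossing, and a peptide that loosens attachment could look inactive on the membrane alone. Floor and underside field means will each be multiplied by their own surface area divided by field area. Floor cells plus viable floating cells will give D, and underside cells will give U. We will report both and use U + D as the endpoint, alongside viability and proliferation checks. Since the loss in these fibroblasts is unknown, U alone will suffice only if D proves negligible in every group.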